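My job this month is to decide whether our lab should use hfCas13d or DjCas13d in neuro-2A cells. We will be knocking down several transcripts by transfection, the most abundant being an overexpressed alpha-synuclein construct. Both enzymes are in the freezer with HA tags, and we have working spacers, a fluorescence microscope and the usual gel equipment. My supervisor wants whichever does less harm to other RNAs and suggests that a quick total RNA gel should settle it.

The gel could point me to the wrong enzyme. The two fragments below 28S may reflect what CasRx and its derivatives prefer to cut. hfCas13d occasionally makes them while doing little else, whereas DjCas13d can dysregulate hundreds of genes with its rRNA unbroken. I won't use fragments even as grounds for elimination. Integrity numbers and loss of the Cas13 protein aren't dependable substitutes. I need to see how much of an untargeted reporter survives once the enzyme finds its target.

1. I'll clone both enzymes into one backbone with 2A-mCherry.
2. I'll give them matching spacers, each on its own ortholog's direct repeat. Synuclein is the test target, since a scarce transcript may not separate them.
3. For each enzyme, I'll transfect four targeting and four non-targeting wells.
4. After 48 hours, I'll photograph mCherry at a single exposure and measure synuclein knockdown.
5. I'll calculate retention as background-subtracted mCherry with the targeting guide over background-subtracted mCherry with the same enzyme's non-targeting guide.
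6. If knockdown is comparable, I'll choose the retention nearest one. The enzyme-by-guide interaction in a two-way ANOVA will tell me whether the gap exceeds noise.
7. I'll blot HA in the non-targeting wells, because hfCas13d may need three- to fourfold less plasmid for equal protein. If the dirtier enzyme is scarcer, excess expression can't explain its damage. Otherwise I'll lower its dose, make up the difference with filler DNA, and repeat.
8. If they tie, or the decision becomes critical, I'll sequence triplicates against each enzyme's own control. I'll count genes up and down at adjusted p below 0.1 and at least 1.4-fold change, remembering that this includes downstream responses.

I expect hfCas13d to win, though it may still dim mCherry. The evidence is narrow, and the reporter has been checked against sequencing only for overexpressed targets. If we move to viral delivery, I'll have to test again.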